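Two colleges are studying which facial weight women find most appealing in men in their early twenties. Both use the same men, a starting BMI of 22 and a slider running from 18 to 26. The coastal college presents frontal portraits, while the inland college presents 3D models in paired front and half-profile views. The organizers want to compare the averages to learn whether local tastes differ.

**1. What should they expect if tastes are identical?**

Inland settings should be roughly one and a half BMI units heavier, perhaps showing no slimming, because two-view 3D raises the chosen weight.

**2. Why would blaming the raters mislead?**

College and format change together, and format tends to matter much more than rater group.

**3. What should they do?**

Everyone should adjust both formats in randomized blocks, and the colleges should be compared within each format. Averaging each woman's 3D-minus-portrait difference checks the expected offset, for which evidence is still thin.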